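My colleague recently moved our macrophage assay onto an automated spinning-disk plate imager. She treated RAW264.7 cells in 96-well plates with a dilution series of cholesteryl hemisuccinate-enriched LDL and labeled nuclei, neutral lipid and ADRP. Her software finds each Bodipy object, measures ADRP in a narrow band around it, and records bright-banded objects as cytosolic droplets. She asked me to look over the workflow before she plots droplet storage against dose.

The segmentation is reasonable, but the classification needs another marker. With these particles, ADRP can make excellent rings around lipid that other evidence assigns to endolysosomes. Automation applies the same mistaken rule to every object, so her curve could largely describe lysosomal accumulation. Demanding brighter or more complete bands will not help, because ADRP recruitment can look better here than on true droplets.

I recommended rerunning the plate as follows.

1. Load for 24 to 48 hours, adding acetylated LDL wells as droplet controls and native LDL wells as the baseline. Keep serum in the medium so that native LDL does not load the cells heavily, and measure viability across the series because the hemiester is toxic.
2. Put LAMP-2 in the free channel. This matters most, since the ADRP-banded objects themselves must be tested. A whole-well lysosomal signal cannot identify them.
3. Acquire stacks at a magnification that resolves rims, and extract intensity profiles from single planes. Set the ring cutoff so that acetylated LDL droplets are negative. Classify a Bodipy core with LAMP-2 peaks on both sides as an endolysosome, whatever its ADRP score.
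4. Accept only ADRP-positive objects lacking a LAMP-2 ring as droplets. Divide each class's summed volume by total Bodipy volume in each cell, and export double-positive and unresolved classes separately. Do not substitute a size filter.

This behavior may not appear in every setup. Other groups report mixed results, and the evidence is limited to one line at high doses with the markers stained separately. She should check selected doses using electron microscopy for a limiting bilayer, mass spectrometry for esters that remain linoleate-rich relative to input and controls, and a 96-hour chase for lipid that persists without particles.

Her current output should be renamed "ADRP-decorated neutral lipid structures", with a note that the compartment is unassigned and endolysosomes are likely.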